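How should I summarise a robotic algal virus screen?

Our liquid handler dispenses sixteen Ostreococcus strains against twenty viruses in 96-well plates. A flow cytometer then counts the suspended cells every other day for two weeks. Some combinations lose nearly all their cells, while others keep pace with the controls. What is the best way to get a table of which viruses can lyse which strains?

Most people would set a cutoff on infected versus control counts, but your wells are all liquid cultures, however precisely you count them. Strains that keep growing there may clear in soft agarose, and occasionally the reverse occurs. For poorly susceptible hosts, you could be missing around half the agarose positives, though evidence for that proportion is limited. Run every combination in wells and as spots on 0.15% agarose lawns, using shared starters, lysates and incubation conditions. Check mismatches for plaques at high dilution, then publish one table per format.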